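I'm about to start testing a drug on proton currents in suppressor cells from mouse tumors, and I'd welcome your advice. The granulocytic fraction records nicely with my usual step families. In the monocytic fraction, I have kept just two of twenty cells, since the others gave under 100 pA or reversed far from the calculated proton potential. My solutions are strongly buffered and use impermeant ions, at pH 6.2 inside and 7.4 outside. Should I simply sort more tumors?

Change your acceptance rules first, because many of those rejected cells were probably valid. Under 100 pA is normal for this fraction, and leak overwhelms such faint tails, drawing reversal toward zero.

1. Replace the steps, which these cells seem to withstand poorly, with ramps. Hold at −80 mV and go from −60 to +150 mV in two seconds, every 10–15 seconds.
2. Remove leak sweep by sweep, extrapolating a line through the straight, subthreshold part at −60 to −30 mV. Average two or three readings near +145 mV.
3. Keep stable cells whose current clearly exceeds subtraction error, shrinks at bath pH 6.4, 6.2 and 5.7, and then recovers.
4. At pH 7.4, divide plateau current in drug by baseline, and compare with time-matched vehicle.
5. Leave 200 µM ClGBI until last, expecting about a quarter of control current to remain.

Use your granulocytic cells as an indirect check on reversal, internal pH changes and gating effects that could imitate block. Experience is limited to one tumor model, so base your cutoffs on your own noise.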